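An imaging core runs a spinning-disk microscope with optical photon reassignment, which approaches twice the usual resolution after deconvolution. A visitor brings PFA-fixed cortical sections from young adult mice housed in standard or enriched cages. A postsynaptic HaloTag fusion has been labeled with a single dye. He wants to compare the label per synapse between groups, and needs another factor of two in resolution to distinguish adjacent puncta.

He should embed the sections in a low-acrylate gel and expand them directly in pure water, with no softening step.

**Which preparation achieves this?**

Sections spend 1 hour in PBS with 0.033 mg/ml acryloyl-X. They then shake on ice for 30 minutes in PBS plus 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, APS and TEMED at 2 mg/ml each, and 20 µg/ml 4-hydroxy-TEMPO. Gelation takes 1 hour at 37°C. Trimming and three hour-long water washes leave them about twice their original width.

**Why depart from conventional softening followed by PBS?**

Digestion or hot SDS can free proteins from the gel, taking their dye along and lowering the readings on any microscope. PBS reduces swelling, although water already gives the size he wants.

**What must he confirm before comparing groups?**

Reports from different labs conflict, and other formulations can crack intact tissue. He should image one section before and after, checking landmark distances, damage and background-corrected signal totals in corresponding regions. Totals matter because expansion alone dilutes the dye roughly eightfold.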